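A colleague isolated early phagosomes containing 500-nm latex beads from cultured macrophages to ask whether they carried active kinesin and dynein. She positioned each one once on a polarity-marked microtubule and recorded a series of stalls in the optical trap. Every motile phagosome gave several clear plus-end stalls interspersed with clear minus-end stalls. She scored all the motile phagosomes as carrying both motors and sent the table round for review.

Her scoring is sound. A single placement can mislead when every stall points one way, because the opposing motor might be sitting out of reach of the microtubule. Such a cargo needs to be lifted, allowed to tumble and tested again. Here, each motile phagosome already stalled clearly in both directions, so both motors have shown themselves, and another orientation could not change the assignment. She should report the table as it stands, counting each phagosome once and stating that the motile ones carried active kinesin and dynein.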